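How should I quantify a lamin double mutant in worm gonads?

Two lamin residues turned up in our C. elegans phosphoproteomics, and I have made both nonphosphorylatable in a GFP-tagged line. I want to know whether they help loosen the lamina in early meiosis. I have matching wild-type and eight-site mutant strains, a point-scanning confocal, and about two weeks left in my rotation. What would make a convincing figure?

Most people would start by checking whether detergent still strips lamin from early meiotic nuclei. On its own, that can make a double mutant look normal, because the remaining phosphorylation may allow extraction while failing to drive lamin from the rim into the interior.

Build your first panel from unextracted gonads of all three strains. Image mitotic and crescent-shaped transition-zone nuclei in single equatorial planes, keeping interior signal above background. Take mean intensities and find Q = (rim − background)/(interior − background). Plot one point per gonad, D = mean transition-zone Q/mean mitotic Q, and compare strains directly. Expect wild type below 1. Evidence is too sparse for a fixed cutoff, so run a pilot to judge scatter and sample size.

For the second panel, extract for five minutes in PBS with 0.5% Triton X-100, fix for ten in 2% formaldehyde, wash, and image within a day. Plot meiotic rim brightness as a percentage of mitotic. The eight-site strain should stay bright.

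A D raised toward 1 implicates your residues even with normal extraction. Added detergent resistance indicates strong impairment.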